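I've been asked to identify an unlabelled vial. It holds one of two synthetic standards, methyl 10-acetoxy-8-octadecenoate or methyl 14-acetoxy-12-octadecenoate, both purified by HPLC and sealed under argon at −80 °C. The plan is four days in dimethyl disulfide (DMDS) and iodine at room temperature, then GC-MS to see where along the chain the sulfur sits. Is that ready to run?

Oxidation in storage is the obvious worry, but argon and deep cold make it unlikely.

What gives me pause is that I'll be identifying a molecule after making it react. Such steps can generate forms the sample never held, much as PCR pairs strands from two splice variants into hybrids that pass for additional variants. Here, the allylic acetate will mostly trade acetate for a methylthio group, keeping a double bond and placing sulfur at either end of the three-carbon unit. One compound will look like two.

Could that make me choose the wrong label? Only if the candidates' units overlapped. One spans carbons 8–10 and the other 12–14, and sulfur stays within the unit, so their fragments will differ whichever end it takes. I'll run the plan as written and label the vial by the region that carries sulfur.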